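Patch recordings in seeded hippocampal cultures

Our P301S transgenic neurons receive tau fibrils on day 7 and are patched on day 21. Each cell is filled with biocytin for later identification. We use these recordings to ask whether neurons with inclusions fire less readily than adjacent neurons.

1. Pilot AT8 on unextracted seeded and unseeded P301S coverslips, because extraction can erase widespread seed-induced staining. Evidence is limited and varies between labs, so verify it here.
2. If seeding raises AT8, classify filled cells unextracted and blind. Score above-baseline signal without inclusions separately as early pathology, to keep it out of the controls.
3. If both conditions stain strongly, use MC1, pFTAA or extraction and omit that class, since AT8 cannot define it.
4. Always compare inclusion-negative neighbours' firing with unseeded P301S cells, because impaired controls shrink the apparent deficit.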